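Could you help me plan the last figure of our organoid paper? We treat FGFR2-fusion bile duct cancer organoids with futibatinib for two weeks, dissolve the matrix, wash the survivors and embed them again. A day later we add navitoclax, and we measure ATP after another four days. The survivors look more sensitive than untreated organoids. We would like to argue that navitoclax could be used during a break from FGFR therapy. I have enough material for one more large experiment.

Futibatinib binds its target covalently, so washing will not free the receptor it has already occupied. Activity has to return through new FGFR2 protein, and you have not measured how long that takes. Your navitoclax wells may therefore have had both targets blocked, while your vehicle wells were still inhibited.

Spend your material on establishing FGFR2 activity first.

1. Put a batch through your usual release, wash and embedding. Harvest on days 0, 1, 3, 5, 7 and 15, which covers your dosing and readout.
2. Blot phosphorylated and total FGFR2 fusion protein beside never-treated organoids and survivors left on futibatinib. From the phospho/total ratios, compute (washed − left on drug)/(never treated − left on drug). Values near one indicate recovery. Do not rely on ERK or AKT, especially if your medium contains EGF, which can activate both through EGFR.
3. Meanwhile, find how long never-treated organoids need to show a clear futibatinib response. Use that duration for tolerance testing, or use IC30 if the curve stays shallow.
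4. With a staggered batch, assay never-treated, continuously treated, just-washed and newly recovered organoids. Catch recovery early, since the tolerant state can fade during a long break.
5. Give the recovered group navitoclax alone, futibatinib alone, both or vehicle. Confirm receptor phosphorylation in vehicle wells at the beginning and end.
6. Count cells in sister wells at dosing, and show change from that baseline next to percent of vehicle. Back up futibatinib tolerance with caspase signal normalised to viability.

If navitoclax alone kills organoids that are still tolerant and have active FGFR2, your argument gains support. If they lose both traits together, the experiment cannot decide.

I cannot predict the delay or its effect on your readings, as persister washout data are sparse. Until you have the blots, say "sensitive in futibatinib-free medium a day after washing" and acknowledge possible continued inhibition.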